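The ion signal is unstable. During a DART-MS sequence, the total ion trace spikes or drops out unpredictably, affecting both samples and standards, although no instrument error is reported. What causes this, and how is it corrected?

The likeliest cause is inconsistent sample presentation, followed by draughts or unsteady gas flow. Record the empty gap for five minutes: a steady background points to presentation, and an erratic one to the other causes below.

1. Samples can block or miss the gas stream. Use a rail at about 0.5 mm/s, with equal, dried loadings.
2. Draughts deflect the stream, so shield the gap and cap nearby solvents.
3. Gas delivery or interface pumping may fluctuate. Check the supply pressure, leaks and pump.
4. Debris can obstruct the inlet, so cool, clean and realign the ceramic tube and orifice. If it comes from powders, hair or dried leaves, run them inside a folded filter-paper cone, clamped with its tip on the gas axis. This retains solids but can cost some signal.

If instability persists, try electrospray to establish whether the DART or the spectrometer needs servicing. Rerun affected samples with an internal standard, which corrects ordinary variation but not complete dropouts.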